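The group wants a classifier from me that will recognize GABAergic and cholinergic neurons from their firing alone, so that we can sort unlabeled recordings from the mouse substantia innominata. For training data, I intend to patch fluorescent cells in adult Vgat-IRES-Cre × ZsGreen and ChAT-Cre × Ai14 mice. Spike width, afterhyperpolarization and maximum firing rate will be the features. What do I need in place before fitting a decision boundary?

My classifier will inherit any error in its training labels, so those come first. In this region, the Vgat cross can light up most cholinergic neurons too. I would be entering the same cell type under both names, and cross-validation against those labels would not tell me which name was right.

The evidence is narrow, covering one reporter in two basal forebrain areas, but it includes my reporter and my area. Brief Cre activity during development is probably responsible, since recombination is permanent. Cre-dependent AAV given to adults labels very few cholinergic cells, so I will inject Vgat-IRES-Cre mice at eight weeks and record four weeks later.

The ChAT cross can stay, because such crosses are usually about as specific as virus. I will drop any animal with obvious off-target expression.

Labs get differing results, so I will stain both groups for ChAT at recording age. I expect little overlap in the injected mice and roughly 90% or more in the ChAT cross. With those counts in hand, I will train on virus-labeled Vgat cells and cross-labeled ChAT cells.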